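Dear colleague,

What else could move the number you measure? When children memorise answers to sums, recall is meant to track delay. But answers to short sums stick better anyway, and in lists with a fixed mix they tend to be held longest, so waiting can look harmless.

Microscopists judge whether two proteins share a location by correlating their images. At super-resolution, a scarce protein looks speckled, which probably depresses the correlation, so a change in amount can imitate relocation. In both, the conditions differ in an unintended ingredient of the score.

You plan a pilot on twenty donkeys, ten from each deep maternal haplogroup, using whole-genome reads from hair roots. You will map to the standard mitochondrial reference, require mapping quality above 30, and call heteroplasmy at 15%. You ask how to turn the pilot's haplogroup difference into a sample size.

Your groups are unequally related to their benchmark, and that can enter the difference too. Distance from the reference is your sum length or protein abundance. For reasons still unproven, the farther haplogroup collects extra mixed calls despite such filters, so you could size the whole project to detect an artefact.

Remove the inflation caused by the other lineage's reference before calculating anything. Pick a complete sequence near each haplogroup's root, and map all twenty animals to both with unchanged settings to measure the bias. Take your variance from each animal's own-lineage count, then choose numbers for the smallest difference that would matter, since the pilot's gap may vanish.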